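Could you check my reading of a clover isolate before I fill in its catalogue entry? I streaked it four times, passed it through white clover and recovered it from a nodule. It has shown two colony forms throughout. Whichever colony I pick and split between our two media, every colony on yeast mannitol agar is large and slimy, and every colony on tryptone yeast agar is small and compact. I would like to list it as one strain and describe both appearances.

List it as one strain. A hidden partner becomes a concern when single colonies keep giving two types side by side under the same conditions, because different bacteria can stay together through streaking and nodulation. That would call for vigorous dispersal in detergent and a test of whether the descendants breed true. Your plates are each uniform, however, and the form follows the medium. Rhizobia commonly make abundant slime on mannitol, which explains what you see. Record each appearance with its medium, temperature and incubation time, and freeze your stocks as usual.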